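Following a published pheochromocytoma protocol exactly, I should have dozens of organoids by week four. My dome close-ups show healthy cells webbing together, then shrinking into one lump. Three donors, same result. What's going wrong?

Possibly nothing, as your close-ups may be missing the organoids. In adult pheochromocytoma cultures, cells can migrate out and form organoids outside the dome from about week two, while those inside web together and contract into a dense cluster by week four.

This pattern may not hold for every tumour or medium, so check by scanning wall to wall at 4×, covering the floor and the dome's depth, and repeat weekly. Feed gently from a clear spot and check spent medium for loose organoids. Count inside and outside separately, excluding the lump. At harvest, keep the medium, rinse organoids off the floor before dissolving the dome, and collect the lump separately, since its role is unknown. Keep slow cultures, as first passage can take five to nine weeks.

If no organoids appear anywhere, consider stromal contraction, a soft or detaching dome, or overly dense seeding. A shrunken dome suggests contraction, while a full-sized one with a lump suggests aggregation. If a cell-free dome slumps or lifts, suspect the matrix. Stain a lump, any organoids and the original tumour for synaptophysin, chromogranin A, nestin, smooth muscle actin for myofibroblasts, and S100 or SOX10 for sustentacular cells. Don't judge by shape alone, because chromaffin cells can also extend processes.

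If stroma dominates, pre-plate the next digest on tissue culture plastic for one to two hours and collect the unattached cells, repeating if needed. Keep the adherent fraction, which may include organoid-forming cells. Compare depleted and untreated cells at your usual density and a third of it. Use at least 75% matrix in 20 to 30 µL domes on a prewarmed plate, set for 20 to 30 minutes before adding warm medium. Try reducing any collagen I or serum, as both encourage contraction, or adding 0.5 µM A83-01 in a separate well. Image every two days, judging by organoid yield rather than less webbing.

If that fails, seed 2,000 to 5,000 cells per well in ultra-low attachment U-bottoms for one spheroid each. Metanephrines in the medium help confirm functional tumour cells, though secretion falls over time. Ask the authors for matrix lot details, where they counted, and early images to distinguish new growth from surviving clusters.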